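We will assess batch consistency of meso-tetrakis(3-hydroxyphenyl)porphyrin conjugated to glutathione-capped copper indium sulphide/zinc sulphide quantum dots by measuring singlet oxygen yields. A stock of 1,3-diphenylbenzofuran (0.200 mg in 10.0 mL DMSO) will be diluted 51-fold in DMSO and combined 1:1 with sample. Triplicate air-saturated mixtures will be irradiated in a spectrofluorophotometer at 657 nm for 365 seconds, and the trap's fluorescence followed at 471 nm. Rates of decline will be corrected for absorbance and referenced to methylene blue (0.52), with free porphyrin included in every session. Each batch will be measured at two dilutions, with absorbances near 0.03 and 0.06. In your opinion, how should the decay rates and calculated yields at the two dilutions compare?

Your trap, which I take to be the usual isobenzofuran DPBF, ends up at about 0.7 µM. At that level it intercepts only a small share of the singlet oxygen, so it should decay exponentially, with a rate constant proportional to the light absorbed by the sensitiser.

Could the lamp bleach it directly? DPBF absorbs near 410 nm and essentially not at 657 nm, so the red beam should do very little. Blue readout light or room light can cause some loss, but a background equal to a fifth of the dilute sample's rate would be needed just to reduce a twofold ratio to about 1.8. With brief readings and shielded solutions, that is unlikely, and a trap-only run will measure it.

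The glutathione coating and porphyrin phenols can also consume singlet oxygen, which would penalise the stronger sample. However, they must compete with deactivation by the solvent. Glutathione would need roughly millimolar concentrations or more to matter, well above what dilute, purified dots should supply. DMSO and any water from the sample set the singlet oxygen lifetime, but this cancels when both dilutions and methylene blue share the same final solvent.

The dots and the porphyrin's Soret band also absorb the trap's excitation light much more strongly than they absorb at 657 nm. This can dim the stronger sample considerably, but a constant attenuation drops out of the fractional decay. Take your rates from background-subtracted ln(F₀/F) against time, since raw intensity slopes would retain it.

I would expect the rate constant at absorbance 0.06 to be about twice that at 0.03, and the calculated yields to agree within experimental error. The absorbed fractions are 12.9% and 6.7%, giving a rate ratio of about 1.93, which your absorbance correction removes. The two dilutions should therefore provide a sound internal check for each batch.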